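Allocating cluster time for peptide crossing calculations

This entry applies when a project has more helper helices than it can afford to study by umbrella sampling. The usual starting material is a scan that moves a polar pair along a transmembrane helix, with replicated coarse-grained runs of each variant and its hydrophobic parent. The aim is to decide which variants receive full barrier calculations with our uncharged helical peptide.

1. Average the tail beads within 2.0 nm of the helix laterally and 0.5 nm of the midplane, because central polar residues aid crossing through tail depletion that hydration and thinning miss.
2. Queue variants with the greatest loss from the parent first, because even dry ones may be best.
3. Use nearby water counts only to separate similar variants, because hydration peaks at intermediate depth.
4. Reserve a run for the wettest variant as a check, because this ranking has a mixed record across labs.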